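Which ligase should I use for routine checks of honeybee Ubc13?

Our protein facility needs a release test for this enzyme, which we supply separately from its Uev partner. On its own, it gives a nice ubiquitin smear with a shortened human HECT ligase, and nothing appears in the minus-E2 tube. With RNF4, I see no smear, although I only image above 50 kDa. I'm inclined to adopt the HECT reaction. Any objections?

That test might pass a dead batch. The minus-E2 tube shows that the protein is needed, but a shortened HECT ligase may respond to an E2 that never holds ubiquitin. Support for this is sparse and specific to HUWE1, so find out whether yours does.

Make a reference stock with alanine replacing the catalytic cysteine, purified the same way and checked for folding. Include it at the wild-type concentration with either ligase. If it also generates product, that reaction cannot certify transfer.

Add a direct loading check using only E1, Ubc13, ubiquitin and Mg-ATP. Wild type should form an adduct around 8.5 kDa heavier that DTT removes, whereas the reference should not. Keep Uev out, as partners can drain this band.

Don't abandon RNF4 yet, either. Ubc13 alone may attach just one ubiquitin, or none, and typically needs its partner for K63 chains. Run ligase reactions with and without Uev, because its reported effects vary. Image the whole membrane for monoubiquitinated protein and free chains, including di-ubiquitin near 17 kDa.

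Release batches that both load and give cysteine-dependent products.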